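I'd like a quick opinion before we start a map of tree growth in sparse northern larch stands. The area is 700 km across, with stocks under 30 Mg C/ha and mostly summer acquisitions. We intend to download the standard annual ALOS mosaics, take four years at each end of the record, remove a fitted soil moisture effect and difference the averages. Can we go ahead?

I would add one check, because you are looking for slow change in images that are really collages of separate dates. The sections of a collage differ with conditions on the day. If its maker has also tried to even them out, the remaining differences may no longer follow any environmental variable closely.

Over your larch, a path that was wetter in the later years would probably read as a belt of faster growth, inviting a climatic explanation.

In seasonally dry woodland, stripes in these mosaics can have only a weak relationship with soil moisture and outlast correction for it, probably partly because the provider has modified the values. I suspect the same for you, though northern soils may behave differently. To find out, apply your correction, map all 16 early–late differences and overlay the acquisition boundaries. Steps that follow those boundaries mean it has fallen short.

In that case, use the pairwise change maps to screen the data. Try moving windows three or four paths wide, flag path combinations whose change statistics lie outside the local 10th–90th percentiles, and mask areas flagged more often than not. Weight years by the pairs they retain. These settings come from dry woodland, so vary them and confirm that known burns stay visible.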